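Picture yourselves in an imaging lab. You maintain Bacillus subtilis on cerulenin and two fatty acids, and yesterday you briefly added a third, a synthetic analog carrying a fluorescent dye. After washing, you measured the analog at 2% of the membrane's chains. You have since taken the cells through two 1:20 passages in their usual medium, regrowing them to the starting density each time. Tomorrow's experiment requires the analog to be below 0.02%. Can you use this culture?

You can, and simple dilution tells you so. Take the starting share and divide it by the dilution factor once for each passage. Two percent divided by twenty is 0.1%, and dividing again gives 0.005%. You are fourfold below your limit.

Now, some of you will remember that this reasoning can fail with cerulenin-treated cells. That happens when we try to get rid of their native fatty acids. The bacteria have the enzymes to make those, and an imperfect block could let them top up the pool while we dilute it. There we expect extra passages, follow each by GC/MS, and check the drug in a flask without fatty acids.

But look at what we are removing today. A chemist made that fluorescent analog. The bacterium has no pathway for it, and the fresh medium contains none, so every remaining molecule was handed down from yesterday. Any fatty acid synthesis that escapes the drug adds only untagged chains. Write down 0.005% as your calculated carryover, and go ahead with the experiment.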